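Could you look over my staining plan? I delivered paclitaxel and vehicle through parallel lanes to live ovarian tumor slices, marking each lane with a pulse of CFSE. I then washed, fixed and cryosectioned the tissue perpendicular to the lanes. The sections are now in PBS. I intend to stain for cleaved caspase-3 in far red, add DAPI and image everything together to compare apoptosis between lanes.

A hasty verdict that the PBS has ruined your lane map would waste good sections. That concern arises when live tissue is marked with Hoechst or SYTOX Green, which bind DNA noncovalently and can spread to all nuclei when sections are wetted. Your marker is CFSE, which attaches covalently to cellular proteins and is fixed in place with them. Go ahead as planned.

1. Permeabilize, block and immunostain as usual, including a control without primary antibody.
2. Add DAPI, mount and acquire all channels in one session.
3. Locate lane centers from CFSE with the caspase channel hidden, and confirm that their spacing matches the device.
4. Place a strip of the same width and depth at each center, and divide the caspase-positive area by the tissue area.
5. Compare paclitaxel lanes with vehicle lanes within each slice.

The drug may travel farther than the marker, so don't assume the gaps are untreated. Run your highest dose through an isolated lane to confirm that its effect stops short of where a neighboring lane would lie.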